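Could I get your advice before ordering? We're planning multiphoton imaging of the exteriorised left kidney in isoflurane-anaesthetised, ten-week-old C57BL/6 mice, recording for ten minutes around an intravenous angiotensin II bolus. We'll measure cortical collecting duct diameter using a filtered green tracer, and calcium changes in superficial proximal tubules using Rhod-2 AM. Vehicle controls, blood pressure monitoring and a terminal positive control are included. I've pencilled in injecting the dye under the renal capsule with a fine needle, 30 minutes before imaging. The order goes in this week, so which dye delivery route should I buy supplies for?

The choice depends on getting intact Rhod-2 AM to the cells you can see without disturbing your other measurement. Intravenous delivery is tempting because you already need a line for angiotensin II. However, mouse plasma is rich in carboxylesterase, which can cleave AM esters before they enter cells, and the surviving dye would be shared with the whole animal. Renal arterial delivery reduces dilution but adds difficult surgery and a risk of ischaemia. Subcapsular injection largely bypasses the blood and places the dye against the outermost tubules. Its limited penetration matters little when those are your targets.

The strongest objection is that a pocket of fluid under the capsule could compress tubules, or that the puncture could alter local pressure, changing collecting duct diameter. That would be serious with a large injection or extensive stripping of the capsule. A fine needle leaves it largely intact, though, and a small bleb has thirty minutes to disperse. You are also comparing each duct before and after a bolus, with vehicle animals to reveal drift from the preparation. The green tracer arrives by filtration, so that measurement doesn't depend on how far the Rhod-2 spreads.

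I also considered whether the signal would last. Proximal tubules export organic dyes efficiently, but you need only ten minutes of recording soon after loading, and the terminal positive control will show whether responsive indicator remains. Thirty minutes at body temperature is a reasonable allowance for ester cleavage.

Finally, Rhod-2 AM tends to accumulate in mitochondria, which these cells have in abundance. Your signal may therefore include a substantial mitochondrial component. That would happen by any route, and it is compatible with your stated aim of detecting calcium changes in the tubules.

Buy the supplies for subcapsular injection, as you pencilled in. I'm fairly confident it is the best route for this preparation. My one precaution is to image beside the injection site, clear of the needle track and any remaining bleb.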